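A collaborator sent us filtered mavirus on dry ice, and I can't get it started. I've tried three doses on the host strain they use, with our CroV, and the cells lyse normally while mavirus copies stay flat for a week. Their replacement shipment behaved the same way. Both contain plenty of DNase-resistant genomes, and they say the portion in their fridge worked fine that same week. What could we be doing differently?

My best bet is the dry ice shipment. Both failed batches were frozen, while the working portion stayed in the fridge. Free mavirus seems to survive freezing poorly, if at all, and CO2 seeping in can also acidify the sample, yet the genomes may remain DNase resistant. Ask for a fresh, unfrozen aliquot on cool packs, plus their CroV in a separate tube. Refrigerate it and aim to use it within two weeks.

In order of likelihood:

1. Freezing inactivated it. To confirm, have them compare a refrigerated aliquot with one held on dry ice for two days and thawed your way. If freezing is unavoidable, cryopreserved cells carrying integrated mavirus are a safer bet than particles in an untested cryoprotectant. Seal the tubes in a gas-tight pouch.
2. Your CroV differs from theirs. Normal lysis doesn't prove it supports mavirus, so test the chilled mavirus with both helpers side by side, and switch if only theirs works.
3. Your infection conditions differ. Match their CroV dose, cell density, medium and timing, and measure whole culture by qPCR at time zero and after lysis, including a control without helper.

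While you wait, blind passage your lysates two or three times, filtering at 0.2 µm and adding fresh host and CroV, as a few survivors could be hidden under the input DNA. Also ask for a live host clone carrying integrated mavirus, which you can cryopreserve as your long-term stock. Reactivate it with CroV and filter the lysate twice. The yield is usually low, so amplify once at low dose with fresh host and CroV. Test this on a thawed vial before relying on it.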